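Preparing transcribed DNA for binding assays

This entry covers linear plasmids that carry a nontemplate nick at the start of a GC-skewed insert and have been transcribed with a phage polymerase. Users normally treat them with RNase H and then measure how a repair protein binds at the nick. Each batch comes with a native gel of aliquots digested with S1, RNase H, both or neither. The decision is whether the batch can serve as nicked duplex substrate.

Approving a batch merely because its RNA is gone could turn binding to flaps and gaps into apparent binding to nicks. The displaced strand can fold, probably into hairpins, and leave the template unpaired.

1. Check that S1 barely cuts nicked, untranscribed DNA, because a bare nick can also be cleaved. Include unnicked controls, which should show little breakage.
2. Make sure the double digest received both enzymes at once, since gaps might close during a delay.
3. Look for a sharp fragment matching the distance from the upstream end to the nick, plus a smear roughly 100–200 bp shorter than the other arm. If these depend on transcription and strengthen with RNase H, RNA removal is uncovering gaps.
4. Confirm loss of the S9.6 supershift before blaming the RNase H. More enzyme will not unfold DNA.
5. Withhold batches showing this pattern, even if most DNA remains full length, because a gapped minority could distort binding.

Gap lifetimes are unknown. Before releasing a withheld batch, repeat S1 at several delays after RNase H and, if possible, check for forks by atomic force microscopy.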